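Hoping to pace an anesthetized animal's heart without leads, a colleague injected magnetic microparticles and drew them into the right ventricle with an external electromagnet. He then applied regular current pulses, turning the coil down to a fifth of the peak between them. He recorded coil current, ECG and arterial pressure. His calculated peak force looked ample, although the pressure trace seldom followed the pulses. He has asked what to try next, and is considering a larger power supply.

Before buying anything, he should turn the field completely off for most of each cycle. A modest background current keeps particles in place but nearly eliminates capture. Excitation appears to depend on impact and rapid deformation: freed particles accelerate into the wall, while trapped ones just bear down harder. Neither peak force nor the ratio of peak to baseline can therefore show that a waveform will pace.

1. Gather the particles with steady current during injection and for 30–60 seconds more, since injecting while pulsing works poorly. For a rat, use 15 mg of roughly 8 µm iron at about 0.2 T and 42 T/m. Match these field values, because the required current varies by coil.
2. Change to square pulses at twice the collection current. For 5 Hz, use 40 ms on and 160 ms at zero. Long pulses with short gaps largely fail, and ramps and sine waves are poor substitutes.
3. Verify that the measured current reaches zero, and use a low-coercivity core so that the field follows it. Each edge takes about inductance × current change / driver voltage, and around 20 ms is adequate.
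4. For slower pacing, extend the gap and keep pulses near 30–60 ms. Watch for coil overheating.
5. Count synchronized arterial pressure beats, because the pulses contaminate the ECG.
6. Accept some particle loss. In rats, expect capture for only about 4–20 seconds, though larger hearts may sustain it longer. To check washout, compare unwashed cryosections from hearts frozen before and after pacing, with a magnet in place.
7. When a waveform never captures, go to brief pulses from zero without another injection. If beats appear, the particles were there and the waveform was responsible.

These settings rest on limited evidence, and the mechanism is inferred. Very small background currents and intermediate gaps remain uncertain, so he should check any such variation as in step 7.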